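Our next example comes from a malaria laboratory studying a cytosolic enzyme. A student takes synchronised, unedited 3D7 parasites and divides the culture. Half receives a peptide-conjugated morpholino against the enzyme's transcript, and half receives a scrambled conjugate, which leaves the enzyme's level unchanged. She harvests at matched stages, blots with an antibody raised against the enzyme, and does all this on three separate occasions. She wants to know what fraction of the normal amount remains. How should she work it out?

First ask whether her control represents normal expression. That would be in doubt had she inserted a cassette such as HA-glmS, because insertion can shift expression before any treatment. She would then need to measure the unmodified parent too, with an assay that does not rely on the tag. But her parasites are unedited, so her control already supplies the normal level. She can go ahead as usual. She normalises each band to its loading control, divides the targeted sample by the scrambled one, and reports that fraction with its uncertainty across replicates.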